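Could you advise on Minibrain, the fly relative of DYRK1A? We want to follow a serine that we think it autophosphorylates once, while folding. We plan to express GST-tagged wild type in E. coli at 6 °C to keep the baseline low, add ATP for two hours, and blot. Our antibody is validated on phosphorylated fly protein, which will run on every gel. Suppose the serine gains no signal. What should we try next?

A blank blot usually puts the antibody under suspicion, but your phosphorylated control will show whether it works.

I would look instead at how you get the low baseline, which is by slowing everything the new protein does. When one step depends on an earlier one, a treatment that delays both can leave material unable to proceed once it is released. It looks ready only because the final mark is missing.

This is probably what happens in DYRK1A, where Ser97 phosphorylation appears to need prior phosphorylation of an activation-loop tyrosine, and cold may suppress both. If Minibrain behaves alike, longer incubations could cost you weeks and leave you wrongly doubting that it modifies its own serine. That is only a suspicion, since the evidence comes from DYRK1A alone.

There, cold-expressed wild type gains no p-Ser97, whereas Y319E or Y319D, expressed at about 6 °C, starts low and gains it with ATP. The same substitutions at Tyr321 cause aggregation, so position matters.

First check whether phosphatase-treated mature Minibrain readily regains the phosphate, which would spare you any cloning. If it doesn't, align the activation loops and try both glutamate and aspartate at each candidate tyrosine, beginning with the counterpart of Tyr319. Compare expression temperatures, including 24 hours at 6 °C with 1 mM IPTG, and purify cold. Keep the variants that are soluble, start low, and gain serine signal with ATP.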